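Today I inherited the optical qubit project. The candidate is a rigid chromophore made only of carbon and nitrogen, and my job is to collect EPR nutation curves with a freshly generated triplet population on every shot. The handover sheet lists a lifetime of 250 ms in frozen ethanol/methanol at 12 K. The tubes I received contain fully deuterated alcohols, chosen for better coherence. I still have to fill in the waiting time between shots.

For 99% of the triplets to clear, I must wait τ ln 100, or 4.6 lifetimes. The sheet would suggest 1.15 s, but nobody has measured τ in these tubes.

A total decay rate of 4 s⁻¹ leaves room for the frozen alcohol to be a substantial drain. Having no hydrogens of its own does not protect the chromophore from that. If deuteration weakens the drain by something like 1 s⁻¹, the lifetime grows by about a third, and old, thermalized triplets will linger into my next shot.

I will therefore pencil in 350 ms and a wait of about 1.6 s. This is a loose extrapolation to an untested molecule and solvent, so my first acquisition must be a decay curve. With flashes 4 s apart, I will sample the echo out to 2.5 s. If the polarization settles quickly, the remaining slow absorptive decay gives my lifetime.

I will enter 4.6 times that value, then double the wait to see whether the single-shot signal and lifetime hold steady. The updated sheet will specify the solvent isotopes.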